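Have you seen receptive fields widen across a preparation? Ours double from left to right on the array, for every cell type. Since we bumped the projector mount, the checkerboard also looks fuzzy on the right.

Your projector is almost certainly out of focus on the right, most likely because the bump tilted the image plane relative to the retina. Blur spreads each check over more photoreceptors, which inflates the measured fields of every cell type. Eccentricity can produce real gradients, but it wouldn't make the checkerboard fuzzy.

To confirm, project a fine grid onto a flat target at photoreceptor height, with the usual fluid depth, and step through focus. If left and right sharpen at different settings, it's tilt, so square up the mount until the center and all four corners focus together. If the right never sharpens, look for a shifted lens or mirror, a clipped beam or a smudge. If the grid is sharp everywhere but the gradient persists, check that the retina lies flat.

Afterward, recalibrate microns per pixel, intensity and registration to the array, since the bump may have changed all three. Photograph the grid before you adjust anything, because that is your only record of the blur.

Flag everything recorded since the bump. Full-field responses and timing should be largely usable, but I'd restrict size measurements to the region that was sharp. For irreplaceable data, you can get approximate sizes by subtracting the local blur variance from each fitted Gaussian's variance.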